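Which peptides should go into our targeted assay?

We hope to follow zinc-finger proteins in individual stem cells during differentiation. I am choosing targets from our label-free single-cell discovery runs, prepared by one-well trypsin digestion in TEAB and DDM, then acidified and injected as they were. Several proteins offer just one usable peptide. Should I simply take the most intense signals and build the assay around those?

Repeat some discovery runs first. Zinc fingers are cysteine-rich, and unreduced digests lose such peptides to disulfides and oxidation. Supplement your mix with fresh 1 mM DTT and skip alkylation, since acidifying straight after digestion to pH 2 preserves free thiols. Search without fixed carbamidomethylation. Adding Lys-C also cuts missed cleavages, while DDM can be as low as 0.01%. You could get roughly a sixth more precursors overall, plus some extra proteins. Success varies by lab, so check against DTT-free cells on the same plate before choosing targets.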